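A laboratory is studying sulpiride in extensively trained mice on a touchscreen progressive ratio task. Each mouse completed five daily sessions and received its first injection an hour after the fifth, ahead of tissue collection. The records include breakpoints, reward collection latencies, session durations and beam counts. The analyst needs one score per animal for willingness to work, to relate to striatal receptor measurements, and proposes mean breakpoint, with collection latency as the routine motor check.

Use mean breakpoint with the routine latency check, as proposed. The justification follows from how the scores were generated.

A mouse meets rising response requirements until it stops, and the last requirement completed is its breakpoint. Write each session's value as B = T + D + e, where T is the animal's typical performance, D is any drug effect and e is daily variation.

When a dopamine antagonist is present during testing, D can be near zero even though spontaneous movement has fallen. Collection latency can hold as well, possibly because it too reflects a rehearsed, cued action. In that situation, beam breaks per minute need their own prediction and analysis before anyone declares movement unaffected.

Here the first injection followed the last session. No recorded behaviour occurred under blockade, so the drug term is exactly zero for trained and spontaneous actions alike. This leaves B = T + e, and averaging reduces the daily variation. Add each mouse's five breakpoints, divide by five, inspect latencies as usual, and proceed to the receptor comparison.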